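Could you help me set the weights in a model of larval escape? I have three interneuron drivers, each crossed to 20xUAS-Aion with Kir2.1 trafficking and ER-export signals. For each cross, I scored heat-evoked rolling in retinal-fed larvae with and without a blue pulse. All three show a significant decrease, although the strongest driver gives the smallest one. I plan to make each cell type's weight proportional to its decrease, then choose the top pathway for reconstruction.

Hold off on fitting until you know that each cross starts from normal rolling. At 20xUAS, this form of Aion can impair behavior before activation. Your strongest driver may simply have the least rolling left to lose, which could reverse your ranking despite significant light effects.

1. For every driver, compare unlit, retinal-fed experimental larvae with driver-only and effector-only larvae. This decides which decreases are usable.
2. Where they differ, eliminate stray light, which Aion integrates over minutes. Apply 595 nm closing light and score again.
3. If the deficit stays, repeat with 5xUAS-Aion, using the same landing site. Support for 5xUAS comes from one neuron type, so recheck all three baselines. A weak driver may need more repeats.
4. Score rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. Compare with GtACR1 under each driver so that incomplete silencing does not pass for a small contribution.

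Fit the weights and pick your pathway using only crosses with a normal baseline, adequate inhibition, and recovery.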